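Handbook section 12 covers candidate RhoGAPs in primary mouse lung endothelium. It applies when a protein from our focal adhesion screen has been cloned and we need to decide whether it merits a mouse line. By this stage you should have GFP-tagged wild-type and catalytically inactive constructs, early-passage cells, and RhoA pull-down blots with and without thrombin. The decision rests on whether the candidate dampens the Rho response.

Image basal Rho activity before rejecting any candidate, because lysates can conceal local inhibition.

1. Coexpress dT-2xrGBD with GFP, wild type or mutant. This sensor relocates to endogenous active Rho.
2. Film thrombin addition by total internal reflection fluorescence microscopy, which isolates the basal membrane.
3. Divide background-subtracted footprint intensity by its prestimulus mean, since sensor expression varies.
4. Compare at 2 minutes. Flattening with wild type alone indicates GAP-dependent inhibition.
5. Run at least three independent experiments, because this advice rests on sparse DLC1 evidence and your candidate may differ.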